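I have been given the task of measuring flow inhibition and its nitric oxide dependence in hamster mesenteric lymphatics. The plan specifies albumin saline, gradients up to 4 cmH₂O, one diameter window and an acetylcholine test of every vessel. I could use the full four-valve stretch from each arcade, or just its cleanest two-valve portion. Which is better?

Endothelial damage is the usual fear, but acetylcholine will screen for that.

What remains is a fixed test applied to an unfamiliar target, where a subthreshold response would read as none. An antibody that recognises a receptor variant on donor cells can likewise barely stain engineered cells carrying it, probably because they display less. My full stretch would receive less shear, and might make a sensitive vessel look indifferent.

Healthy rat segments with three or four valves rarely respond in these conditions, probably for this reason; two-valve ones mostly do. I will take the short portion, comparing a few full stretches, since the hamster case is only a suspicion. If flow fails, I will try 1 mM luminal L-arginine, which rescues most long rat segments. Because it often overcomes 100 µM L-NAME, blockade will use separate, unsupplemented vessels.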